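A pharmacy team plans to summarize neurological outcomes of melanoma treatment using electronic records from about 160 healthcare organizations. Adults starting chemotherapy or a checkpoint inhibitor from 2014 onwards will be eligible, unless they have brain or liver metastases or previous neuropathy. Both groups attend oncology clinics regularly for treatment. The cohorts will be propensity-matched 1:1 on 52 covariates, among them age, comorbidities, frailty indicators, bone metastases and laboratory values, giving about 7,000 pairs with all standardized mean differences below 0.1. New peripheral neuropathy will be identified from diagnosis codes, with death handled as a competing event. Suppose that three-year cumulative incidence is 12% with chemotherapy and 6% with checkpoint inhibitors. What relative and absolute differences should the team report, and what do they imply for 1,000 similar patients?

With 7,000 patients per arm, the stated incidences correspond to roughly 840 cases with chemotherapy and 420 with checkpoint inhibitors, a gap of 420.

Unequal frailty or monitoring could inflate recorded diagnoses in one group. To explain the whole gap, however, neuropathy would have to be recorded twice as readily with chemotherapy, for example in 80% of cases against 40%. Both groups attend oncology regularly, checkpoint inhibitor recipients are watched closely for immune toxicity, and measured frailty is balanced. A residual recording advantage of roughly 10% to 20% would reduce the ratio only to about 1.7 to 1.8. An unmeasured condition that tripled neuropathy risk would need to affect half of the chemotherapy group and none of the other to produce a doubling. That is implausible here, whereas nerve injury from taxanes and platinum drugs is a well-established explanation.

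Time at risk could also run out unequally. Chemotherapy neuropathy usually emerges within months, while longer survival on checkpoint inhibitors allows more time for later diagnoses. Earlier death with chemotherapy would therefore tend to narrow the gap. Treating death as a competing event appropriately estimates the proportion actually diagnosed within three years, so no further correction is needed for that question.

The team should report a three-year risk ratio of 2.0 for chemotherapy versus checkpoint inhibitors, equivalently 0.50 or a 50% lower risk with checkpoint inhibitors, and an absolute difference of 6 percentage points. Rough 95% intervals are 1.8 to 2.2 and 5 to 7 points, somewhat wider after allowing for censoring. Among 1,000 similar patients, about 120 would receive a neuropathy diagnosis with chemotherapy and 60 with checkpoint inhibitors. That is 60 fewer, or one fewer per 17 patients, reported as an association with coded neuropathy in the matched population.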